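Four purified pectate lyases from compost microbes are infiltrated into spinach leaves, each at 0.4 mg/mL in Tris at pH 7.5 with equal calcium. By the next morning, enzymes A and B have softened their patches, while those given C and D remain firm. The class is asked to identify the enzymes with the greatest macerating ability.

Question 1. Are C and D poor macerators?

We cannot tell. An enzyme far from its optimal pH may leave tissue intact, so this order could reflect which enzymes suit pH 7.5.

Question 2. How should the class proceed?

They should measure each enzyme's polygalacturonate cleavage at 235 nm across pH 3.8 to 10, dialyze each at its optimum, and infiltrate again with protein and calcium matched.

Question 3. What belongs beside each patch?

That enzyme's final dialysate belongs there, because acidic or alkaline buffer can itself damage spinach.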